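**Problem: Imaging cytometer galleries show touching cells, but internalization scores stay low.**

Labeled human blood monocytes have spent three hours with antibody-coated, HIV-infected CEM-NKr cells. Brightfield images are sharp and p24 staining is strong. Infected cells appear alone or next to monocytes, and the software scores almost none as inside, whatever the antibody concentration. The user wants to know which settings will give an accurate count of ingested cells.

**Diagnosis:** Compare the diameters of the paired cells before editing the mask. A CEM-NKr cell is generally bigger than the monocyte beside it and probably cannot be engulfed. The software may therefore be right, even if the antibody is a good one. Loosening the mask would merely count contact as ingestion.

**Fix:** Rebuild the experiment around primary CD4+ T cells, which are small enough for monocytes to take in.

1. Prepare negatively selected CD4+ T cells from blood, give them 48 hours of phytohemagglutinin activation, and harvest on day three or four after infection. A viable population that is 10–40% p24-positive will do.
2. Dispense 30,000 per well. Set up parallel wells of CEM-NKr, because labs disagree about how well lines work and size is only the likely explanation.
3. Give each target type a 0.05–1 µg/mL antibody series, an irrelevant series of the same isotype, and medium alone. Hold at 37°C for 30 minutes.
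4. Mix in 90,000 labeled monocytes per well and allow three hours, since uptake can take two hours to emerge.
5. Wash and stain for CD3 while membranes are intact. Then fix, permeabilize, and stain for p24.
6. Acquire focused, dye-positive events and draw the p24 threshold from the medium-only sample. Do not count events with surface CD3 as uptake, because their targets are still exposed.
7. Subtract the percentage of p24-positive monocytes with irrelevant antibody from the percentage with test antibody.
8. Review the positive images. A cell-sized inclusion supports whole-cell uptake, while small specks may be virions or debris.

**Interpretation:** Ingestion of primary cells alone points to the line as the obstacle. If neither target is taken up, pilot other doses and times, and check effector CD89 when using IgA. Keep the line only if your own images show that it is engulfed.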